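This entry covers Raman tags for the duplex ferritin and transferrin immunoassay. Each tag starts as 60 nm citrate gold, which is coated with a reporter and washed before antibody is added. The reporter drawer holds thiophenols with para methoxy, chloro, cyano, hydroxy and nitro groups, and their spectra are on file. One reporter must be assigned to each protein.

Use the nitro and cyano compounds, because strongly electron-withdrawing substituents best preserve the negative charge that keeps this gold dispersed.

1. Order the stock by Hammett σp: nitro (0.78), cyano (0.66), chloro (0.23), methoxy (−0.27) and hydroxy (−0.37). Thiols displace citrate, and lower values generally mean more charge is lost.
2. Set aside methoxy and hydroxy. Both donate electrons and cause aggregation, however polar they are or however distinct their spectra.
3. Compare bands among the leaders. Nitro at 1336 cm⁻¹ and cyano at 2225 cm⁻¹ are easily resolved, so chloro is unnecessary.
4. Add 2 µL of 2 mM reporter in acetonitrile to 1 mL of gold (2.6 × 10¹⁰ particles) in 2 mM borate, pH 8.5. Vortex and rotate for five minutes. Keep these conditions fixed, since the stability boundary may move with dose or pH.
5. Spin for ten minutes at about 5,500 rpm, depending on the rotor, and resuspend in 1 mL of the borate. Only now compare absorbance near 539 nm with identically handled uncoated gold, because marginal coatings can look sound until spun.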